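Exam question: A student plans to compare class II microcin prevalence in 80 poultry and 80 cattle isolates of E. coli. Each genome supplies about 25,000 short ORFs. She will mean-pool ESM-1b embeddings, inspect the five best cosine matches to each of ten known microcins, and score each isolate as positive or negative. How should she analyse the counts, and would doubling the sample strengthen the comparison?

Model answer: Each count depends on a rare item winning a place in a short ranked list. If the ranking systematically overlooks some items, more sampling only estimates the wrong quantity more precisely.

Cosine can overlook divergent microcins at this scale, even with many queries, perhaps because it ignores informative differences in vector length. Carriers would then be scored as negative, lowering both prevalences. If one host's isolates carry more of the overlooked types, a spurious host difference could appear. Doubling the sample would fix neither error.

She should first rank by Manhattan or Euclidean distance on unnormalized vectors. Because the advantage is not consistent across laboratories, she should verify it using complete genomes of known carriers from both hosts. With self-matches removed, known microcins should come within the top five. She should then rescore all 160 isolates with a metric that passes, inspecting hits for leaders and neighbouring export genes. Only those counts should enter Fisher's exact test or a sample-size calculation, and they should be reported as frequencies of detected candidates.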